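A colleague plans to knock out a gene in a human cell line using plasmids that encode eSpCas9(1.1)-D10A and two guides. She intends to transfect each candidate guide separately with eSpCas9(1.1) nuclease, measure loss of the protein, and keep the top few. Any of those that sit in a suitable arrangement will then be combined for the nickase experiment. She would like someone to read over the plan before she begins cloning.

The selection step should change, because it can throw away useful guides. A guide that gives little knockout with eSpCas9(1.1) nuclease can work well with the D10A version and a partner nicking the other strand. Even the best pair can contain a poor cutter with a 21-nt spacer. This is established at a few targets in her kind of system.

She should use the nuclease round to identify strong partners and keep the low scorers. Where possible, each low scorer gets an efficient guide on the opposite strand, with PAMs facing outward and a spacing of up to about 100 bp. She should then measure knockout for the pairs with eSpCas9(1.1)-D10A itself.

Before rejecting a weak guide, she should compare its pair with that guide plus nuclease and with each guide alone plus nickase. Total DNA stays constant, and a non-targeting control and a working pair run alongside. A pair that clearly exceeds the nuclease result and both single nicks stays in contention.

The two selection schemes have not been compared directly, but testing pairs does find good ones that hers would exclude. I recommend choosing by paired knockout.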